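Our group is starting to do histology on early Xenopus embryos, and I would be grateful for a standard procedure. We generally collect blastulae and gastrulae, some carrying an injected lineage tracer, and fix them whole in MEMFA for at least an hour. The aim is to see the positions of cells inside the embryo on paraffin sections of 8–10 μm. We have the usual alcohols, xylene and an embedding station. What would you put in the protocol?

Build it around an overnight xylene bath. Although fear of brittle tissue pushes people towards half an hour, these yolk-rich stages appear to section better with prolonged clearing.

1. Hold the embryos in 70% ethanol for 24 hours.
2. Dehydrate in absolute ethanol, then absolute isopropanol, allowing an hour for each.
3. **Keep them in pure xylene for 12–16 hours.**
4. Give them one hour in 65°C paraffin, and embed.

This comes from a single group's observations, so verify on surplus embryos that the interior stays intact. Tracers other than biotin-dextran need a compatibility check.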